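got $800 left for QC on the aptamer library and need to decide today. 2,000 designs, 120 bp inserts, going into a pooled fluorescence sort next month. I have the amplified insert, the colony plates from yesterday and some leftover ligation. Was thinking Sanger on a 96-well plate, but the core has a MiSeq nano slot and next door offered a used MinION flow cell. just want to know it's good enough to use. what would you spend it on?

I'd take the MiSeq nano slot and sequence the plasmid pool from your plates. Cloning can skew even a balanced pool of equal-length inserts, so the amplified insert alone only shows the best case. Up to a million read pairs gives several hundred per design, and 2 × 150 reads cover the whole insert, so you'll see dropouts, skew and synthesis errors. It should fit within $800, but confirm the price includes indexing. Sanger on 96 clones says little about coverage, and a used MinION has uncertain yield and struggles to separate synthesis errors from its own.

Count the colonies first. I'd want at least 40,000, ideally 200,000, with little vector-only background. If you're well short, clean up and electroporate the leftover ligation before using the slot. Scrape everything together, save glycerol stocks and prep the plasmid directly, so that you test the same material you'll sort from.

Amplify about 10 ng with adapter-tailed primers in the vector flanks, so empty clones show up too, using a high-fidelity polymerase and about 15 cycles in total, including indexing. Tell the core it's a low-diversity amplicon and ask for around 20% PhiX. Give the amplified insert its own index and about a fifth of the reads, which will show whether any losses happened before or during cloning. Don't bother sequencing the ligation.

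I'd call it good enough if at least 95% of designs are present, the 90th and 10th percentile counts are within about tenfold, most reads match a design perfectly, and your controls are there. Count by exact match if designs differ by only a base or two. If the insert looks good but the plasmid doesn't, redo the cloning. If both are poor, reamplify the original oligos with fewer cycles. A few missing favorites can be cloned individually and spiked in.

Spend any change on Sanger for eight to twelve colonies, picked before you scrape, to check the promoter and junctions. If the slot falls through, a commercial Illumina amplicon service with 50,000 or more reads will still give you a usable answer.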